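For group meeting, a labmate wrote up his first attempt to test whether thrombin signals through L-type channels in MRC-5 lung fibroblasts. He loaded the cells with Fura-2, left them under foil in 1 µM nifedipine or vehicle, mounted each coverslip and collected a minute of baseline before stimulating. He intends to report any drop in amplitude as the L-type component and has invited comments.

Pretreating and then taking a baseline is the customary design, but it assumes that the blocker does nothing while nobody is watching. In lung fibroblasts, this dose of nifedipine can produce a Ca²⁺ rise of its own. A lingering elevation or partly spent stores would resemble block, while a continuing climb could conceal it. Little has been published on this, so he needs to see how his cells behave.

I would begin by exchanging about 50 mM of the bath NaCl for KCl, with thrombin afterwards as a positive control. If thrombin works and potassium does not, nifedipine has little to offer, and Ca²⁺ removal and add-back would be more useful.

If potassium does evoke entry, he should mount untreated cells, collect two minutes, and leave the camera running for five to ten minutes while nifedipine flows from a covered reservoir. Vehicle gets identical handling. An excursion above the pre-drug ratio, beyond vehicle and noise, means changing to another class of blocker and repeating this check. With a steady trace he can add thrombin, and his claim holds if the drug reduces the responses to both stimuli across coverslips.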